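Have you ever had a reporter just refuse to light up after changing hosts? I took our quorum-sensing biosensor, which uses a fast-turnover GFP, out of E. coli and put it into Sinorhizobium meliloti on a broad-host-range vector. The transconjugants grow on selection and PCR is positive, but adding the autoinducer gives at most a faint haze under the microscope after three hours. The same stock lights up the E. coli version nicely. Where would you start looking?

My best bet is that Sinorhizobium makes too little GFP to outrun its degradation. Broad-host-range vectors often have fewer copies than E. coli cloning plasmids, and degradation tags behave differently between hosts. I would check these in order:

- The tag may be clearing GFP before it matures. Try untagged GFP, then a milder tag such as ASV if you need dynamics. If even ASV is too dim, try the LDD ending, but check that it decays after blocking translation, as it is nearly stable in some hosts.
- The receptor or reporter may be poorly expressed from E. coli signals. Drive the receptor from a promoter proven in rhizobia, such as nptII, and check both ribosome binding sites.
- Induction may be too short or weak, since these cells double in two to three hours. Try 10 nM to 10 µM autoinducer for six hours and overnight, shaking at 30 °C. For an AHL, buffer near pH 6.5 to slow hydrolysis.

Run that titration first, with uninduced and empty-vector controls, since the haze may be autofluorescence. Wash the cells out of TY and image them promptly, as GFP needs oxygen.

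Meanwhile, build the untagged sensor and a constitutive untagged GFP on the same vector. If removing the tag restores induction, turnover was limiting. If only the constitutive control glows, fix receptor expression or the target promoter. If neither does, sequence the recovered plasmid and change the ribosome binding site or backbone.

Should an AHL sensor then glow uninduced, try a sinI mutant, because S. meliloti makes its own AHLs.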